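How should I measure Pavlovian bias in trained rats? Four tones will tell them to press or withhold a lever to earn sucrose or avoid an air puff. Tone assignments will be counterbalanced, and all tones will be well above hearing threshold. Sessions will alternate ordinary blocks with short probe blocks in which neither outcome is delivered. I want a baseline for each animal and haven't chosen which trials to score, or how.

Unequal audibility is the usual worry, but your sound levels and counterbalancing cover it. Look instead at the stretches where behaviour has no observable result. A signal can keep its learned meaning after responding stops producing anything, so such stretches may shift the balance between cue-driven and action-driven behaviour, or depress responding generally.

In the human version of this task, interleaved blocks without feedback can raise measured bias by around 40%, even while overall accuracy improves, because pressing declines mostly for loss cues. Reduced perceived control and greater caution are both candidate explanations. For rats this is only a suspicion: the humans' choices still count, whereas your probes are brief extinction, and an omitted puff may itself reinforce a choice. If the pattern does carry over, probe scores would overstate each baseline.

Take the baseline from ordinary blocks, and test the probes separately for a larger bias. For each rat and block, compute all four accuracies, then (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Compare each probe with the blocks on either side, and repeat the analysis with trial-level logistic regression. If the human pattern holds, pressing should fall most for the puff tones, though that alone won't establish stronger Pavlovian control.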